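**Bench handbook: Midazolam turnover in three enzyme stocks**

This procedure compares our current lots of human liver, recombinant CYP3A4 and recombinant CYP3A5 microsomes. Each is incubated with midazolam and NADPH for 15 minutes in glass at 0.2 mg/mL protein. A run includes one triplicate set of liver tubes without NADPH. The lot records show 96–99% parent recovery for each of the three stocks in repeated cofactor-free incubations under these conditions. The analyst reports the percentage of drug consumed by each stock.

A fall in parent drug combines metabolism with whatever is lost by other routes. For hydrophobic drugs, that second contribution can vary by tens of percentage points among preparations, even with identical glassware and protein levels. Where it does, another stock's control can account for all the apparent turnover. Here the lot records establish equal, nearly complete recovery from all three stocks, so use the single control set as planned.

1. Prepare triplicate NADPH incubations for each stock alongside the shared control. Keep to the stated conditions, because those are the ones the recovery records cover.
2. Include the routine microsome-free blank and non-expressing host microsomes with NADPH. The first shows loss without protein, and the second shows any activity belonging to the host cells.
3. Sample at zero and 15 minutes. Compare the first sample with the amount added, since a dosing error or immediate loss would affect the calculation.
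4. Quench and extract all samples alike, with little plastic contact, so that handling introduces no difference between stocks.
5. Calculate percent depletion as 100 × (mean parent in the shared control − mean parent with NADPH) / starting parent. The same control value goes into all three calculations because it represents all three backgrounds.
6. Compare each difference with the spread of the triplicates. Accept depletion that clearly exceeds both the spread and the small control loss. Mark a difference within the spread as unresolved, since noise could explain it.
7. Report the three percentages with their scatter, the incubation time, and the measured and nominal starting concentrations. Cite the lot records so that a reviewer can see the basis for the subtraction.

No additional no-NADPH tubes are needed for these lots.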